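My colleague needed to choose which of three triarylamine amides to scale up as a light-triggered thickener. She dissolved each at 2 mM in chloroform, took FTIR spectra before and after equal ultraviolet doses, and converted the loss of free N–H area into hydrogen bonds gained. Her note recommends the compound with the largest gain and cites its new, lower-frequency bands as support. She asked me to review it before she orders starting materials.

Relabel every gain as "at most" before choosing anything. Light oxidises these compounds in chloroform, and a few percent of radical cations can change the spectra of several times that many molecules, apparently by forming mixed-valence aggregates. Subtracting the radical percentage therefore cannot rescue the ranking, and her winner may simply oxidise most readily. New bands near 3200 and 1566 cm⁻¹ would point to those species. Hold the order until a candidate's stack bands, near 3290 and 1655 cm⁻¹, outgrow those of a matched dark control and scattering confirms assembly.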